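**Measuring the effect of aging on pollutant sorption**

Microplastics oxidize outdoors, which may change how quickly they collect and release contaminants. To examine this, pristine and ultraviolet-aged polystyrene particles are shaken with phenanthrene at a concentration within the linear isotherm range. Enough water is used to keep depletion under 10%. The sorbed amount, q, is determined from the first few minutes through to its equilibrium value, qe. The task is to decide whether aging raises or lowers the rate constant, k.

The answer depends on separating early uptake from later equilibration. While diffusion layers build up in the polymer, a temporary high flux can supply half the final load. The familiar expression qe[1 − exp(−kt)] compensates with a k that may be several to ten times too large, often with little visible misfit. Aging changes this bias, so slower exchange can appear faster.

Begin by discarding the point (0,0) and fitting q = qe − (qe − q0)exp(−kt) with an adjustable intercept q0. Use the result to initialize a numerical fit of

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], with q(0) = 0.

Constrain the parameters to be positive, and test several starting relaxation times τ with initial rates r0 ≈ q0/τ. Favour this model if it gives stable estimates and eliminates early residual trends. It has limited independent validation, so report both estimates when the data support them equally.

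Compare k separately from the uptake constant ku = k·qe/Cw, where Cw is the concentration per unit mass of water. Stronger partitioning after aging can increase ku even as k declines.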